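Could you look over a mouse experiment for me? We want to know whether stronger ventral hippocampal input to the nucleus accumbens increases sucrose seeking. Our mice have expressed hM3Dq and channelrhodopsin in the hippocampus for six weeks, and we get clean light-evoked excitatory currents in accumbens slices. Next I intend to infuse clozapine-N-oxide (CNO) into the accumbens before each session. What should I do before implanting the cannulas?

Find out which way CNO moves those currents. Although hM3Dq excites cell bodies, it can suppress transmission at terminals. At rat ventromedial prefrontal inputs to basolateral amygdala, expect to lose roughly a third. Evidence is thin and varies between labs, so your synapse needs its own test.

Record submaximal currents for five stable minutes, apply 10 μM CNO, and average the final five minutes. Calculate 100 × (CNO − baseline)/baseline and use a two-sided test. Treat your infusion as activation only if currents grow while channelrhodopsin-only controls stay unchanged.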